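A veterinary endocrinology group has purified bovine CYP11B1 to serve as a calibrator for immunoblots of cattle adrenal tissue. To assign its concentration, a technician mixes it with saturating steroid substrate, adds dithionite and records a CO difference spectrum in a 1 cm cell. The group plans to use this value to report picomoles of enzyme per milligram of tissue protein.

1. Which assumption could bias the reported amounts?

The calculation assumes that every enzyme molecule is reduced and binds CO. Dithionite can leave CYP11B1 partly ferric despite saturating substrate, and subtraction hides that portion. If the calibrator is undercounted, every tissue value is too low by the same factor. No standard correction is established.

2. How can the technician obtain a value that does not depend on reduction?

She should bring about 1 µM enzyme to 400 µM 11-deoxycorticosterone and verify a complete shift to roughly 392 nm, unchanged by additional steroid. Dividing A393 by 0.096 and multiplying by the dilution gives the stock in µM. The protein must be pure, since other heme also absorbs.

3. How should she repeat the CO measurement, and when can she trust it?

She should substitute 5 mM Cymal-5 for the steroid, add dithionite, record a spectrum and introduce CO. Evidence for this detergent is narrow, so she must check her bovine preparation in absolute spectra. Success means a peak near 448 nm with neither a ferric 392 nm band nor a P420 bump. Only then does the CO-minus-reduced spectrum give stock µM as (ΔA450 − ΔA490) × dilution / 0.091. Failing that, she should adopt the 393 nm estimate.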